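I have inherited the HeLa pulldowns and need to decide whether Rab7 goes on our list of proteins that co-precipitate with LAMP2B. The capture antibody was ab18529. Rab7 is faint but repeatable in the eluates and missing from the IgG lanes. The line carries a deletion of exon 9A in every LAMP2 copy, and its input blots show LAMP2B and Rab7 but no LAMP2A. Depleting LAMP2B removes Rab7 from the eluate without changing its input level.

A hasty assignment could give LAMP2B a partner that belongs to LAMP2A. That happens when a lysate contains both, because ab18529 can bring down LAMP2A along with associated proteins such as CD63 and Alix. These cells lack exon 9A, however, and the input confirms that there is no LAMP2A to capture. I can therefore read the ordinary controls at face value. Rab7 is enriched over IgG and its recovery requires LAMP2B. I will list it as co-precipitating with LAMP2B in this line.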